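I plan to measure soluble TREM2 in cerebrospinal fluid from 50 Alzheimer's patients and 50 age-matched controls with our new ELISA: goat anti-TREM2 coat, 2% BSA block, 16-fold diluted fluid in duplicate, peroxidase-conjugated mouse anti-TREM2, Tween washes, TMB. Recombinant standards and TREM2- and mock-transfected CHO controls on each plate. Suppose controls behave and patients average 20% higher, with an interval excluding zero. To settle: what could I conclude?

My first question is whether something other than TREM2 could link the goat capture antibody to the mouse detector. Heterophilic antibodies or rheumatoid factor can do that, and CHO controls would not reveal it because they contain no human immunoglobulin. But cerebrospinal fluid carries several hundred times less IgG than serum, and still less IgM, before the further 16-fold dilution. Soluble TREM2, at a few nanograms per millilitre, should remain comfortably measurable. To explain the result, bridging would have to add a fifth of the normal signal on average, preferentially in patients. Alzheimer's disease does not usually cause the major barrier leakage that would make this plausible.

I also consider cross-reaction with a related protein. It would need to bind both antibodies, be abundant enough and differ between groups. The transfected and mock controls support specificity without excluding every human protein, but that combination is unlikely. Since the assay is new, dilution parallelism and TREM2 depletion in a few samples would be useful validation, and I would expect them to pass.

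I would conclude that soluble TREM2 is higher on average in these patients' cerebrospinal fluid than in age-matched controls, by about 20% with the uncertainty given by the interval. That is an association compatible with altered microglial activity or TREM2 shedding. It does not establish the mechanism, a causal role or useful diagnostic separation of individuals.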